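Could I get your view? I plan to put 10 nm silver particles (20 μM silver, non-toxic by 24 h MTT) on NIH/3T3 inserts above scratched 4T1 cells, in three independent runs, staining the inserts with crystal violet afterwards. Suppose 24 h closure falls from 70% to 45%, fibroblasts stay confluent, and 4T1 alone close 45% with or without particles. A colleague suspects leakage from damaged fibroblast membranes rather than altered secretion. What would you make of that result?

Let's follow a fibroblast through the day. It is moved on its insert into the co-culture and meets about 2 μg/ml silver. The brief transfer is shared by the controls. Over the next few hours it takes particles into endosomes, where some dissolve, and it responds by binding silver to thiols and switching on stress genes. That could readily change what it secretes. At 24 h it is still attached in a confluent sheet, at a dose that leaves MTT reduction intact, so it is probably alive throughout the period we measure.

Could it be leaking anyway? Crystal violet does not test membrane integrity, but substantial rupture should reduce MTT activity and leave gaps. We would need a small, unnoticed amount of leakage to release an inhibitor strong enough, after dilution into the well, to remove 25 points of closure. It would also have to bring closure to just the level seen without fibroblasts. That is possible but strained, especially as released contents such as ATP often encourage movement.

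Now let's sit with a 4T1 cell at the scratch edge. Alone, it and its neighbours close 45% whether or not silver is present, so their basic motility is intact. With untreated fibroblasts overhead, they receive soluble signals and reach 70%. With treated fibroblasts, that extra push disappears. Silver crossing the insert could conceivably block the response to those signals, but it would have to do so almost completely while sparing basal movement, which is a less economical explanation.

We should read this as the particles removing the fibroblasts' paracrine stimulation of closure, most likely through altered secretion from living cells. Leakage is unlikely, and your plan can stand. To pursue the mechanism afterwards, we would expose fibroblasts, wash them, and test their conditioned medium on 4T1 cells, expecting it to have lost the activity found in medium from untreated fibroblasts.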